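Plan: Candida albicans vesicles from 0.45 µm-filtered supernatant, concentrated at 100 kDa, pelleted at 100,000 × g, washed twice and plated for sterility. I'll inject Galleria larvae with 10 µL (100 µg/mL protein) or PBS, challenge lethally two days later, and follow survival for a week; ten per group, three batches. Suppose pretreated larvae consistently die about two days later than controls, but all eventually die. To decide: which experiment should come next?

Filtration and ultracentrifugation can lose large vesicles and aggregate others, so the injected material is a selected population. To overturn the result, processing would have to create the protective activity, which is unlikely when fungal vesicles already carry glucans, mannoproteins and other immune stimulants. It more plausibly affects potency, and consistency across three batches argues against an erratic preparation artefact.

Soluble medium or fungal components could also prime larvae, but the 100 kDa step and two washes should remove most of them. Sterility plating addresses live yeast, and PBS controls for priming by the injection wound. The delay is therefore reasonably read as partial protection by the vesicle preparation, with eventual death unsurprising after a lethal challenge.

The next experiment should establish whether pretreated larvae restrain the fungus or merely tolerate it longer. Repeat the same pretreatment and challenge, then plate larval homogenates at roughly 2, 24 and 48 hours, adjusted to precede control deaths. Count haemocytes at challenge, and include uninoculated medium processed identically as an inexpensive control. Some histology would help, because hyphae are undercounted by plating. A lower burden would support enhanced resistance and justify phagocytosis and antifungal peptide assays, whereas an equal burden would point towards tolerance or reduced tissue invasion.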